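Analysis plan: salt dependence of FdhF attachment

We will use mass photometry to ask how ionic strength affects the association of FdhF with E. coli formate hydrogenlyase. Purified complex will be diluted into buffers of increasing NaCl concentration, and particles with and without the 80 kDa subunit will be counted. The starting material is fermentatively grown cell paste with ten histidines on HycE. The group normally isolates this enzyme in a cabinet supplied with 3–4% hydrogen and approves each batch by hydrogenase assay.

This experiment will depart from group practice by isolating the enzyme on the open bench. Cabinet batches pass the assay while containing hardly any FdhF, so every salt concentration would look alike and could be misread as showing no effect. Aerobic isolation leaves a bound population to follow.

1. Break 10–20 g of paste by pressure, in air, in 20 mM Tris pH 7.5 with 200 mM NaCl and 1 mM DTT. This amount of reductant is compatible with retention. Stay in air through the final measurement.
2. Remove debris for 15 minutes at 4,000g, then sediment the membranes for an hour at 100,000g. Solubilise for an hour in 0.5% LMNG, dropping to 0.005% afterwards.
3. Bind to nickel and wash at 50 mM imidazole, then collect protein eluting at roughly 70–300 mM.
4. Run an imidazole-free sizing column. Discard the later main species, which is missing HycC and HycD and would confuse mass assignments.
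5. Approve the batch only if FdhF co-migrates with the Hyc subunits and mass spectrometry confirms it. Record the yield before processing further paste. A roughly 20-fold loss of hydrogen uptake is expected and is no reason for rejection.
6. Record detergent blanks, and establish at 200 mM NaCl that two populations about 80 kDa apart can be resolved and persist after dilution.
7. At each salt concentration, calculate the bound fraction as bound counts divided by the sum of bound and unbound counts. Hold protein concentration and time after dilution constant, and compare with the starting fraction, which will be below one.

Conclusions will apply to air-exposed enzyme, whose [NiFe] site may be damaged. Hydrogen might release FdhF by reducing a metal site in HycF, but that is conjecture. It is also unknown whether an anaerobic atmosphere without hydrogen would preserve both binding and activity. A split batch compared by FdhF-to-HycE ratio and hydrogen uptake would test this.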